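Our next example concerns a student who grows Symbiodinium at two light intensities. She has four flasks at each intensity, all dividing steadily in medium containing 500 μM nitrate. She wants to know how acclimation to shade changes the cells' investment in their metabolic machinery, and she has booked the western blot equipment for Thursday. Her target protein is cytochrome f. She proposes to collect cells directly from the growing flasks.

The usual approach is to harvest cells as they grow, and its flaw is that a protein can be doing its job while too scarce to detect. In these algae, that happens with nitrate reductase. Cultures maintained on nitrate can give blank lanes, so a dependable band requires nitrogen depletion, followed by nitrate in the light and sampling within hours.

But look at her target. Cytochrome f is a standing component of the photosynthetic electron transport chain, readily detected in growing cells. It needs no nitrate pulse to appear. Starving her cultures would disturb the very photosynthetic machinery she wants to measure.

So she should go ahead on Thursday. She harvests all eight flasks at the same time of day, extracts them identically, and loads equal amounts of protein within the linear range of detection. She subtracts background from the band near 32 kDa and divides by the lane's total protein stain. Then she compares the two light treatments, counting each flask as one replicate.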